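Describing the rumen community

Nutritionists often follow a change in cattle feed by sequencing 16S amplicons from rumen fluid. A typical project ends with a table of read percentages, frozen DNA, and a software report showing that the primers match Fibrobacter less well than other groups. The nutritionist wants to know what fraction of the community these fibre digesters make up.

Do not treat the Fibrobacter percentage as a minimum. Templates compete, so a group with low predicted coverage can still gain share if its competitors amplify worse. Measure Fibrobacter, the dominant groups and total bacteria by qPCR in the sequenced extracts. Divide each read share by its qPCR share (group copies over total copies). Beyond replicate variation, values above one suggest excess and values below one suggest loss. Compare these with both weighted primer scores and simple mismatch totals, which may agree better. Support for that is slim, and qPCR is imperfect, so verify consequential differences by shotgun sequencing.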